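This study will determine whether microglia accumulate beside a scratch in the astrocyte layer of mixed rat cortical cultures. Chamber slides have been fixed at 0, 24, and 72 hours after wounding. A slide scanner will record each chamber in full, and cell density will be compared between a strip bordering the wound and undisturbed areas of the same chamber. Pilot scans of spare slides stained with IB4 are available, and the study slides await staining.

Density in each zone will be calculated as nuclei within Iba1-positive cell bodies divided by area. IB4 will define only the round, bright subset. Ramified microglia in undisturbed areas can blend into the astrocytes under lectin staining, whereas activated cells at the wound stand out, so IB4 could suggest accumulation even where density is uniform. More permissive thresholds would include astrocyte signal. Because this shortfall has been described only qualitatively, we will score distant areas with Iba1 hidden, then reveal it and report the proportion of microglia overlooked.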